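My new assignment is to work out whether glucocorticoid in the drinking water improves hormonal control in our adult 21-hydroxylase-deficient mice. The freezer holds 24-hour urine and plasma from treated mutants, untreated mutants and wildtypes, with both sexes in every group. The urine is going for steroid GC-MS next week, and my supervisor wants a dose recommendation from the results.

I need to locate triply hydroxylated tetrahydroprogesterone (probably 6, 11, 16) before comparing doses. It distinguishes mutants of either sex, and human-based panels miss it because mice hydroxylate so extensively. I'll compare full scans of untreated mutants and same-sex wildtypes, seeking the predicted methyloxime-trimethylsilyl ions 683, 652 and 562, and excluding tetrahydrocortisol by spectrum and retention index. Tetrahydrocorticosterone separates only female genotypes, since healthy males show none either. Whether the marker follows treatment is unknown, so any apparent dose response must agree with plasma progesterone.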